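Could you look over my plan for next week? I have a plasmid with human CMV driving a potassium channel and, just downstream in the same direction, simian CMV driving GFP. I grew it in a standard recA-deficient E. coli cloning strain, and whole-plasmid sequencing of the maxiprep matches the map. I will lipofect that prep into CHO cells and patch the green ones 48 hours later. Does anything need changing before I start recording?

Your construct goes into the cells directly as sequenced plasmid. Tandem human and simian CMV promoters become a problem during adenoviral vector growth, where they can recombine despite their divergence and delete the intervening gene. That calls for an unrelated partner such as EF1α. Your experiment involves no virus growth, and such plasmids generally propagate stably in cloning strains, so keep the design. Transfect as planned, choose healthy, isolated green cells, and record from GFP-only controls on the same day to measure background currents.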